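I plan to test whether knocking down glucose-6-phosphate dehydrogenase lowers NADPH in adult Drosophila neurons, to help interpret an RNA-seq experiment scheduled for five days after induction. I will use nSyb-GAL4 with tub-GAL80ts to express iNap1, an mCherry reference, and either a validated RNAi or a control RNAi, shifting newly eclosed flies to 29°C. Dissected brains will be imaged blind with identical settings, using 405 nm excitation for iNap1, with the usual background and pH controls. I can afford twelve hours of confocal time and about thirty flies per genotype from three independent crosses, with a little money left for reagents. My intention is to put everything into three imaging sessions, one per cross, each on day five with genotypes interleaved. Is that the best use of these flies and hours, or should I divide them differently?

Day five is when the RNA will be collected, so that is when I need to know about NADPH. A time course would thin out the relevant comparison to answer a question I am not asking. Three crosses give me independent replication, and although cross and session coincide, interleaving means that their shared effects should largely cancel from the genotype difference. The pH controls and mCherry cover the obvious optical confounds.

What bothers me is how I would read no difference. That is a plausible biological result, since malic enzyme and isocitrate dehydrogenase also supply NADPH, and existing G6PD protein may linger. But I would get the same result if iNap1 could not report a fall in these brains. GAL80ts holds back the sensor as well as the RNAi, so it has less than five days to accumulate, and tissue autofluorescence is substantial at 405 nm. Even a bright sensor might be close to saturation at neuronal NADPH levels. Background subtraction and pH correction do not demonstrate responsiveness, and validation of the RNAi says nothing about the sensor.

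More brains would not resolve that ambiguity, whereas watching the signal during an imposed NADPH drain would help considerably. Diamide is cheap and oxidizes glutathione, whose reduction consumes NADPH. I would expect a clear fall in the corrected ratio if the sensor works, and each brain can serve as its own baseline. That would not prove sensitivity to very small changes, but it would show how the usable range compares with the scatter between brains.

The cost is about two hours and six flies per genotype. Going from thirty to twenty-four increases the standard error by roughly twelve percent at most. I am fairly sure that is worth paying to make a null result interpretable.

I will keep day five, but first use two hours and the earliest flies, two per genotype from each cross, for a diamide challenge with the planned settings and pH controls. If the ratio clearly falls, the remaining ten hours go into three interleaved sessions with eight flies per genotype each. If it does not, I will hold those hours until the sensor responds.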